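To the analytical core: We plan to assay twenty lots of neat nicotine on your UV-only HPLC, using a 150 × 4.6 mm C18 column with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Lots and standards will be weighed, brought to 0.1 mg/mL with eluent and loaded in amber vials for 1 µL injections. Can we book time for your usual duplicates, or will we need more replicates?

Hexafluorophosphate usually prompts worries about fouling a mass spectrometer, but this instrument has none. More relevant to replication is that retention hangs on a low level of one additive, which can leave a method sensitive to what is injected. At 5 mM, as little as 1 µL of nicotine in methanol can give irregular peaks that alter between runs, and duplicates would then be a poor basis for an assay.

Whatever its unknown mechanism, that solvent effect requires a plug of foreign liquid. Your nicotine starts neat and is diluted in the eluent itself, so it arrives with the same salt and organic content as the liquid around it.

Duplicates will do. Book forty sample injections, plus our normal standards and blanks.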